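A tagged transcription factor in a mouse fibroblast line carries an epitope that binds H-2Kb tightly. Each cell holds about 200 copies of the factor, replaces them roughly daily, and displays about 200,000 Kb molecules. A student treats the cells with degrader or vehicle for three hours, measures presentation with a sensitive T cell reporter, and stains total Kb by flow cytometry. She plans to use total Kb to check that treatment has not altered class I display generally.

Before choosing a control, ask whether the treatment could move it through the mechanism under study. Class I molecules need peptides to leave the endoplasmic reticulum efficiently and stay stable. When that supply is limiting, rapidly degrading an abundant protein with a strong epitope can raise the total of the presenting allotype, which makes that total a poor negative control.

Here the stored pool is only 200 molecules. Even if every copy yielded a surface complex, Kb would rise by 200/200,000, or 0.1%, and real processing is far less efficient. Three hours of new synthesis adds little. A sensitive T cell may notice a few extra complexes, but a total Kb stain cannot.

The student should therefore proceed as planned. She should subtract the isotype background, divide treated by vehicle Kb fluorescence, and expect a ratio near one. She should read the reporter response against antigen-free cells given the same treatments. A reproducible shift in total Kb would point to another effect of the drug or of losing the factor.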